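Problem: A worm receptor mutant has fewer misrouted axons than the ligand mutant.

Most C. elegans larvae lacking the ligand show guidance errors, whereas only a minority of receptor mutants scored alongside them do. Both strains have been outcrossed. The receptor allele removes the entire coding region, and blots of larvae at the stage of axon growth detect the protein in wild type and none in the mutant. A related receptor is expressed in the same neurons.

Most people would first build a double mutant with the related receptor, and that is the right move here. A mild phenotype can mislead when a supposed null still makes protein, as promoter deletions and frameshifts that spare an isoform sometimes do. This allele has no coding sequence left, and protein loss is confirmed at the relevant stage.

Make the cross, then score the double, both singles, the ligand null and wild type together for error frequency and severity. A double that approaches the ligand null supports overlapping receptor functions.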